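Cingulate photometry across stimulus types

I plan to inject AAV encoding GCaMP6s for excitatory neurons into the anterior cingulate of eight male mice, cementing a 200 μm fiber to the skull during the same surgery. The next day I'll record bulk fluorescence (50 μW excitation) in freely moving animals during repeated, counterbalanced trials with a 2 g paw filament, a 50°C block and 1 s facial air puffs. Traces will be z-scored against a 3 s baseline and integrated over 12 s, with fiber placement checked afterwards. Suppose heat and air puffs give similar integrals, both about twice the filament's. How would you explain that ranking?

The intended signal begins with the viral genome. AAV must enter neurons, reach the nucleus, uncoat and become double-stranded before GCaMP6s can be made, mature and accumulate. Useful photometry normally requires roughly two to four weeks of expression. One day after injection there will be little or no sensor, so the collected light will be mostly autofluorescence from tissue, fiber and patch cord, with some excitation leakage.

That background can still change with a stimulus. It passes through freshly injured, swollen tissue, where changes in blood volume alter absorption, and then through a cable that bends when the mouse flinches or runs. Such artefacts, roughly a percent or a few, can be minor beside a well-expressed sensor, but here they would be nearly the whole response. They are also locked to the stimulus, so averaging and counterbalancing will preserve them.

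The analysis then conceals the missing signal. Z-scoring discards absolute brightness and divides by the variation in a short baseline, so a tiny optical disturbance can produce an impressive score. Integrating over 12 s favours sustained movement and slow vascular responses. Correct fiber placement would not validate the recording, and histology performed later could show expression that was absent on the recording day.

The ranking therefore cannot be read as cingulate excitatory activity or as coding of pain or aversiveness. Nearly flat traces are the expected result, and a reproducible twofold difference would most likely mean that heat and air puffs provoke more startle, escape and blood-flow change than a 2 g filament. Recording should be delayed by about three to four weeks, which also allows recovery from surgery and analgesics. A 405–415 nm reference channel, inspection of raw ΔF/F and histological confirmation of expression would then help establish whether any ranking is neural.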